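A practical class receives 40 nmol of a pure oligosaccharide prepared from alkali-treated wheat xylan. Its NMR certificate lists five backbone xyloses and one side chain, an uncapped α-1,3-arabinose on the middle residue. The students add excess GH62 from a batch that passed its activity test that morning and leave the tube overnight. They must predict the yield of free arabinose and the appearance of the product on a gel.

**Question 1. Does anything in this substrate argue against predicting cleavage from the linkage?**

Nothing does. GH62 can leave a suitable arabinose attached when a xylose immediately beside it carries another arabinose or glucuronic acid. Laboratories disagree on how general that is, so with such substrates you would check your enzyme against known examples. This molecule has only one side chain, which means both flanking xyloses are bare. The ordinary prediction applies.

**Question 2. How much arabinose should be released?**

Multiply the amount of substrate by the number of arabinoses per molecule. This gives 40 nmol × 1 = 40 nmol at completion. GH62 is sufficient, and there is no reason to add a GH51 digest to look for protected residues.

**Question 3. What should the gel show?**

The starting band should be replaced by one that runs with linear xylopentaose. Load the undigested material, the digest and the standard side by side to verify this. Use the undigested lane to locate the starting band, because sugar count does not predict where a branched molecule runs.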